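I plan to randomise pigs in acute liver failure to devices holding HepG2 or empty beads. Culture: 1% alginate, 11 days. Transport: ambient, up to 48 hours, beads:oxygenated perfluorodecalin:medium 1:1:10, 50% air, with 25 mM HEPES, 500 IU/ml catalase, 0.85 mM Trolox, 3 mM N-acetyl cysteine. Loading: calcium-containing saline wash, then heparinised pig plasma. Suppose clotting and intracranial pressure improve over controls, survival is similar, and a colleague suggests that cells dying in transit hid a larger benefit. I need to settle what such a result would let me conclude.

Let's follow a cell through the journey. After eleven days it sits in a spheroid, cushioned by alginate. As it cools to room temperature, its oxygen demand falls to roughly a third or a quarter. Oxygenated perfluorodecalin lies beside the beads, with air above as a further reserve. Ten volumes of medium supply glucose and dilute lactate, HEPES holds the pH, and antioxidants limit oxidative injury. On arrival, calcium keeps the gel intact through the wash, and the cell rewarms in plasma.

Could it die along the way? To hide a substantially larger benefit, we would probably need to lose a sizeable share of the dose, perhaps a third or more. Yet suffocation, starvation and acidification are all provided against, and HepG2 cells are hardy. Barring a temperature excursion, we expect a slowed cell that resumes work, with modest losses. A viable count at loading would document that.

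Could N-acetyl cysteine from the medium be treating the pigs instead? It diffuses readily out of alginate during washing, and the remainder is diluted into the whole animal, leaving far less than a therapeutic dose.

We could therefore conclude that the cell-containing device, as transported and loaded, improves clotting and intracranial pressure over empty beads, without a demonstrated survival benefit. Similar survival would not exclude such a benefit, but neither would it point to transit damage. Unless the loading counts show substantial loss, we have no grounds for claiming that a larger effect was hidden.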